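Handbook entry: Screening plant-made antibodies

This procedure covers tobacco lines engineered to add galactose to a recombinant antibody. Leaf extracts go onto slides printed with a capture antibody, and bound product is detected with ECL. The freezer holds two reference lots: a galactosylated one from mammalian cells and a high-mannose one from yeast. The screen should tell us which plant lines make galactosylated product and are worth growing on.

1. Test the yeast lot against buffer-only spots before calling it negative. The galactose lectins ECL, GSL-1 and EEL can bind such material, and its ECL signal can exceed that of a galactosylated form. A cutoff built on it could make you discard good lines. Labs report mixed results, so your own measurement decides.
2. Treat a portion of the plant product with β1-4-galactosidase beside a mock digest, and confirm removal by mass spectrometry. This gives a negative control matched to the samples.
3. Check capture with an antibody probe and compare dilutions where signal still rises with input, because rankings can shift with concentration.
4. Calculate the cutoff as the mean of replicate digested wells plus three standard deviations. First investigate any digest reading well above buffer, since it would inflate the threshold.
5. Probe every extract with microvirin, because a mannose-rich line might pass as galactosylated.
6. Keep lines that clear the cutoff and lose signal after galactosidase, since brightness alone does not establish galactose.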